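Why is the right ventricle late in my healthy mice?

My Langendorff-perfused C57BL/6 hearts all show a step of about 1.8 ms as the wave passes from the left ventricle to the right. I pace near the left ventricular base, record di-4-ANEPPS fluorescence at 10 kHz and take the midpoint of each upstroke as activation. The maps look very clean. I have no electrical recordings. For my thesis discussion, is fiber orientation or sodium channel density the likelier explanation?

Taking the midpoint works when a pixel sees one wavefront, but pixels over the thin right ventricle probably see the septum as well. A later, slower component makes the upstroke taller and can shift its midpoint by a couple of milliseconds. Your whole step could arise that way, however clean the maps look.

Plot lightly filtered traces and mark the pixels with a sharp rise followed by a gradual climb. If they match your late region, suspect the timing. Next, define activation everywhere as the peak of a Savitzky–Golay derivative, with the narrowest window that gives a steady peak on the sharp rise. Subtract this map from your original, and measure the step again.

Expect that to remove only about half of the bias, so even a leftover 1 ms may be spurious. Those sizes are rough and not widely tested. You can check your own rig against the steepest downstroke of unipolar electrograms. For now, put both timings in your thesis, and if the late pixels have two phases, do not attribute the step to either mechanism.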